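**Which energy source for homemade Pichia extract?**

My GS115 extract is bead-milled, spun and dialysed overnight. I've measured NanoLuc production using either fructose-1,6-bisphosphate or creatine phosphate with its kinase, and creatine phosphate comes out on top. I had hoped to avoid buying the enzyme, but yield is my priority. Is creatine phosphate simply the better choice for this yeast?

**Best answer:** Make another batch and skip the dialysis, with no desalting column either. Retest both substrates at 20 mM with 35% extract, keeping NanoLuc, template-free wells and a dialysed aliquot for reference. Fructose-1,6-bisphosphate runs on endogenous glycolysis, and small molecules it requires probably escaped through your membrane. The kinase system doesn't need them. In crude Pichia extract, the loser can become the winner by roughly twofold. Evidence is sparse, so check yours. Spiking NAD and phosphate into dialysed extract seems not to work, and extra NAD can hurt undialysed reactions.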